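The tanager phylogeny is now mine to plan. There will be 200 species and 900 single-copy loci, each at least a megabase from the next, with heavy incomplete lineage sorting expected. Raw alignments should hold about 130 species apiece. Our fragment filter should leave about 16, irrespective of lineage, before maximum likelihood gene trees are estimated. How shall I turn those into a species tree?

Most people would ask first about linkage, but megabase spacing makes it reasonable to treat these loci as independent.

What catches my eye is that a preparation step changes the kind of dataset I have. Which estimator does best depends on how complete its inputs are, so a choice that suits the raw material may be wrong for what survives cleaning.

I start at 35% missing and finish at 92%. The first figure suggests hybrid weighted ASTRAL, which leads across 20–60% random absence. By 80%, though, it can be less accurate than plain ASTRAL-III. No cause is established, and the threshold is only a guide. Nor can I just retreat to ASTRAL-III, which can itself do badly above 90%, even on data that it handled before filtering. I could end up trusting false groupings because the alignments looked so clean.

So I'll choose from the amount and pattern of absence after filtering. If the survivors clustered by clade, I'd look to support-weighted ASTRID, though it's untested on clade-restricted loci this sparse. Given the scatter we expect, I'll run Asteroid and unweighted ASTER alongside ASTRAL-III. Asteroid goes first, since it's usually the most accurate and adding its splits to ASTRAL-III's search largely repairs that program's shortfall. I'll supply the original gene trees and mark any clade that the three dispute.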